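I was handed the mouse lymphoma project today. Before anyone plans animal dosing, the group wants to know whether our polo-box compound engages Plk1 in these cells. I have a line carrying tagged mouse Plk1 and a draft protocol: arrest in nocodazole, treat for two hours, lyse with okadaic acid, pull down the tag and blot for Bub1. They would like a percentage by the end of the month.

What would a weaker Bub1 band tell me? Bub1 needs Cdk1 priming, and inhibiting Plk1 probably drags Cdk1 down. Even with those additives, I could lose around half the band without displacing anything.

I'll read PBIP1/CENP-U, since Plk1 primes it itself. I need an antibody and gel that show the slow, phosphorylated mouse form. I'll subtract background, divide by precipitated bait, then divide treated by vehicle to get F. My apparent inhibition is 1 − F.

I also need a bait that ignores the compound. I'll locate a contact residue in mouse Plk1, mutate it, and verify resistance and phosphopeptide binding in vitro. Its F should stay near 1. Whatever it loses is indirect or off-target.

Could self-priming fade too? Yes, and the mutant could hide that by priming PBIP1 itself. If shifted PBIP1 drops in my wild-type inputs, I'll cut the time or dose.

The support for this is slim and other labs don't all agree, so I'll probe Bub1 on the resistant bait to see what happens in lymphoma cells.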